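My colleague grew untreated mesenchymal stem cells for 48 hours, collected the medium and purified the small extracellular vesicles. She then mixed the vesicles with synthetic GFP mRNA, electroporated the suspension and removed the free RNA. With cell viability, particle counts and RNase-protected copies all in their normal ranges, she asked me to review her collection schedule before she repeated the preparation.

One long collection is customary, and it can dilute the product when the producer cells have undergone plasmid nanoelectroporation. Their vesicle mRNA can peak near 8 hours and then fall while secretion stays high. My colleague, however, applied the pulse to vesicles that were already purified. Her cells were never porated and never made the transcript, so she had no early period of cellular loading to miss. Her collection only needs to supply enough vesicles from healthy cells. I told her to repeat the 48-hour harvest as planned.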